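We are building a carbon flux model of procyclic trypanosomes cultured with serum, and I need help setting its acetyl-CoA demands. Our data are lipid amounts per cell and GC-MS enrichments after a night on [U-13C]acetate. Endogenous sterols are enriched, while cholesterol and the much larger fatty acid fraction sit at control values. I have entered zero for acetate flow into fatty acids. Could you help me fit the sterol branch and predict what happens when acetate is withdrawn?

Remove that zero before fitting, because every withdrawal prediction will inherit it. Your fatty acids could be taking about as much acetate as your sterols. Their enrichment equals tracer carbon divided by pool carbon, so a large pool partly filled from serum can keep substantial synthesis within natural 13C variation.

1. Replace the zero with an upper bound. Multiply the smallest detectable excess by fatty acid carbon per cell, then divide by labelling time and two carbons per acetate. Do not fit the insignificant excess itself.
2. Check whether independently estimated incorporation would fall near or below that bound. If so, run parallel cultures for 16 hours with 10^8 cells, 4 mM acetate and 10 µCi of [1-14C]acetate in 5 ml.
3. Transesterify the extracted lipids and count methyl esters and sterols after thin-layer separation. Divide dpm by medium dpm per nmol of total acetate, by hours and by cell number.
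4. Constrain both branches with these rates, checking the fatty acid rate against your bound.

These rates describe retained acetate, so model other precursors and pathway carbon losses separately. Match glucose, threonine and leucine to the modelled medium, and test the withdrawal prediction experimentally, since the split shifts with metabolism.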